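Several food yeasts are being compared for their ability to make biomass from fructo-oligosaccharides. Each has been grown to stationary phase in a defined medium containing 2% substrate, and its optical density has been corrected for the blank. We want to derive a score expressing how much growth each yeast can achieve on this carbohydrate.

Let Y(c) be final OD at concentration c. Scoring by Y(2%) assumes that Y rises and then stays level. Yet added oligosaccharide can lower yield, in which case Y(2%) is only a lower bound on the maximum. Whether these yeasts respond that way is unknown, and one point cannot reveal a curve's shape. Therefore measure Y at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, changing nothing else. Use the largest value, P, as the score after confirming it in fresh cultures. The original score missed the fraction 1 − Y(2%)/P.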